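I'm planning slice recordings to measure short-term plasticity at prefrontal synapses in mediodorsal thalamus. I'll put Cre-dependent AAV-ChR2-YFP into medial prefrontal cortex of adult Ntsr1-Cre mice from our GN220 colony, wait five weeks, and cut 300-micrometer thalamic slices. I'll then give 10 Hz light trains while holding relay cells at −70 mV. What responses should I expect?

Any prediction depends on which neurons carry the opsin, and you're inferring that from how the driver behaves in other cortex. A transgene that tracks one projection class in one area isn't bound to track it in the next. When it doesn't, the axons you meant to stimulate stay unlabeled.

Layer 6 corticothalamic synapses typically facilitate, but you may get no response at all. You might then blame the virus, or decide that the connection is weak, while the labeled terminals sit in tissue you trimmed away.

In medial prefrontal cortex, GN220 can label a modest number of layer 5a neurons that densely innervate nucleus accumbens, and nothing in layer 6. Not every lab sees this with Ntsr1-Cre. A line listed as GN209 gives chiefly layer 6 cells, some layer 5 cells, and plenty of mediodorsal axons. Few mice lie behind either pattern, and whether the founder accounts for the difference hasn't been tested.

Before recording, verify that your colony really is GN220, and perfuse two or three injected animals. Immunostain YFP and image accumbens as well as thalamus. Counterstain the injection site to see whether the somata lie in FoxP2-positive layer 6 or in layer 5a, between the calbindin and Ctip2 bands. Count them too, since a poorly labeled brain may lack thalamic axons anyway. If they're in 5a, move to FoxP2-Cre, which is the better driver for prefrontal layer 6, though it includes some layer 5 cells, and give it the same check.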